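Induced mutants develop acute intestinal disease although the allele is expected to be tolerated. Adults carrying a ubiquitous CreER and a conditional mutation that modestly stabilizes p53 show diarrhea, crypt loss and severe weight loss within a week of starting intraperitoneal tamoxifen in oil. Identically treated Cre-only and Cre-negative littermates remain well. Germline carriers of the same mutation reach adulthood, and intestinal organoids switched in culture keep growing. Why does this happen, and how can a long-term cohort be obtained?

Most likely, intraperitoneal tamoxifen in oil supplies a local stress that normal crypts tolerate but that kills those with sensitized p53. Healthy controls do not exclude this, because injury needs both the mutation and the procedure. Systemic tamoxifen toxicity and CreER-mediated DNA damage could act similarly. Less likely, germline carriers have adapted developmentally to a change that adults cannot tolerate abruptly.

First pilot the same doses subcutaneously, with protocol approval, mash and daily weights. This can spare the gut without reducing recombination, but needs checking for each allele. Examine histology and recombination in gut and target tissues at days 5 and 10.

If mutants still sicken, give germline carriers tamoxifen, with and without CreER. Disease in both implicates tamoxifen, disease only with CreER implicates Cre, and health in both favors adaptation. Confirm that the growing organoids really recombined.

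For the cohort, dose subcutaneously if the pilot succeeds. Otherwise, try tamoxifen chow (about 400 mg/kg diet) or three 1 mg gavages several days apart. Allow a month's recovery and recheck recombination at the end, since unswitched cells can take over. If disease persists, use germline carriers or a driver that spares the intestine.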